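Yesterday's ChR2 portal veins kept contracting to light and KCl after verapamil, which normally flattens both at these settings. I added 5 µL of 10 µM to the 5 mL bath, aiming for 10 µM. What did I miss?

You missed the thousandfold dilution in the bath. Adding 5 µL of 10 µM to 5 mL gives 10 nM, which is too little verapamil to flatten either response. For 10 µM final, you need 5 µL of a 10 mM stock.

Check the tube and your preparation record first, in case it really was 10 mM and the unit is just a slip in your message. Then repeat as follows.

1. Make 10 mM verapamil hydrochloride, which is 4.91 mg/mL in water or DMSO. Your 5 µL addition gives 0.1% solvent.
2. Record two reproducible responses each to light and KCl at your usual settings.
3. Add the drug and allow 20 to 30 minutes. Fading spontaneous contractions are a handy early sign that it is working in portal vein.
4. Retest with several light trains, since verapamil block builds with repeated depolarization. If you apply KCl by exchanging the bath, include 10 µM verapamil in that solution, and replace the drug after every wash.
5. Run a vehicle-treated segment alongside, if you have one, to separate block from rundown.

If yesterday's stock was actually 10 mM, the likeliest explanations are washout during solution changes, too short an incubation, or a badly prepared stock, all of which this repeat addresses. Should both responses still persist, try 1 µM isradipine as an independent L-type blocker. If that works, suspect your verapamil powder.

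There is no reason yet to suspect anything unusual about ChR2, because the KCl response survived too. Once you have confirmed the stock, relabel yesterday's recordings as 10 nM verapamil. Their predrug responses are still usable.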